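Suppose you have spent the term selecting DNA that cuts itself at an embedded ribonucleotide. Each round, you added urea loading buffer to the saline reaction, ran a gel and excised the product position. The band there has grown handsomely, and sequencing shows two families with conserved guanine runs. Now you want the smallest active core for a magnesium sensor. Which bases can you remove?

Most people would make deletions and follow the band. But you might be mapping a fold. Carried-over salt lets intact guanine-rich strands compact within minutes of cooling, even in urea, and run with the product. So first elute that band, heat it without salt and rerun it immediately beside markers. If it returns to full length, it was never cut. Trim only verified cleavers. For every assay, add excess EDTA, ethanol-precipitate, wash, dissolve in urea and EDTA without added salt, heat at 90 °C for five minutes, and load immediately.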